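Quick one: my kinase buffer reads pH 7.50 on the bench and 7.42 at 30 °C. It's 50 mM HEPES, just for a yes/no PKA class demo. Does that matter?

No, use it as it is. HEPES normally drops by about that much on warming, and PKA works well at either pH. If you ever need exactly 7.50 for quantitative work, adjust the pH with the buffer at 30 °C.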